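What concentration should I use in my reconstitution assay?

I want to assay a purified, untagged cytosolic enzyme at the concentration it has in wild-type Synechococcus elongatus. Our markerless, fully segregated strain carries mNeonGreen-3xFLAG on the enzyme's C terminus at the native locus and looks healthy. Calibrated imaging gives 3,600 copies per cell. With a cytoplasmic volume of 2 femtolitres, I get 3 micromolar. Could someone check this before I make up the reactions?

Best answer: Use about 6 micromolar. Your arithmetic describes the tagged strain, but in S. elongatus that fusion tends to leave only about half the normal amount of protein, however clean the edit or calibration. Divide by the tagged-to-wild-type ratio, provisionally 0.5, to get 7,200 copies before converting to concentration.

Evidence for that factor is sparse, so also run reactions on either side, including 3 micromolar. To pin it down, compare the enzyme's native peptides in matched tagged and wild-type cultures by whole-cell mass spectrometry, normalizing to the bulk proteome.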